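## One knockout can hide a candidate target

Acinetobacter baumannii AB5075 has two polyphosphate kinase 1 enzymes. In passaged cultures, disrupting ppk1B lowers starvation-induced polyphosphate but spares biofilm and surface motility. A ppk1A mutant shows no clear drop in that polyphosphate, yet both behaviors decline. Judging these behaviors by the ppk1B knockout alone would make you discard a candidate inhibitor target. Results differ between labs, so check this in your own strain.

The likely explanation is that PPK1A controls both behaviors, since the inhibitor gallein reduces them to ppk1A-mutant levels and adds nothing in that mutant. However, the insertion could affect neighboring genes, or passage could select another change. Gallein also inhibits PPK2, and the assays may already be at their floor.

## Cover every paralog

1. Search your genome by protein similarity for paralogs, and list other enzymes making the same product.
2. Measure product and phenotype in a mutant of each paralog, keeping mutants with normal product levels.
3. Match phase variant, which affects both behaviors, and passage history, which affects biofilm. For AB5075, use translucent cells in no-salt LB for biofilm and opaque cells on 0.3% agarose for motility, passaged at least 2–3 times. These conditions are workable, but not shown to be better.
4. Treat the parent and each mutant with inhibitor or vehicle. In AB5075, 100 micromolar gallein lowers motility and polyphosphate relative to DMSO without slowing growth.

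## Check your own strain

Assay each mutant beside its phase-matched parent, both fresh and passaged, measuring phenotype and growth with a blank. Measure product under those conditions and after phosphate starvation. If an overlooked paralog's mutant loses the phenotype while growing normally, that paralog is a candidate. This does not show why, so try complementation first, or an independent in-frame deletion, before naming the target. If fresh and passaged results differ, limit conclusions to matching cultures. If every single mutant keeps the phenotype, test a combined mutant.

## Where the split applies

The split covers biofilm and motility in passaged, phase-sorted AB5075. It does not extend to nematodes, where both mutants are less harmful. Whether it holds for other isolates, other enzyme families or mammalian infection is not established.

## Keep or reject the family

Knockouts plus product measurements rightly identify the main producer under the condition measured. If only one enzyme performs the reaction, trust a verified knockout that keeps the phenotype, for that endpoint and condition. If any knockout, including your first, reduces the phenotype, keep the family as a candidate. Otherwise, reject it for that endpoint only when the phenotype survives losing every copy.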